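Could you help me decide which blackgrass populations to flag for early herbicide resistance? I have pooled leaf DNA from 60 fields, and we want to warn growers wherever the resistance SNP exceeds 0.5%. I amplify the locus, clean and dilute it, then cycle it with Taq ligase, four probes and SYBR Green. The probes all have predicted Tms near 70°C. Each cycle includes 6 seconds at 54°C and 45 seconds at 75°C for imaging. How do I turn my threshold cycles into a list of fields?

First establish that you can quantify 0.5%, because your imaging hold may prevent it. Ligase appears to join transiently bound probes even above their predicted Tms. The false product amplifies, making susceptible fields resemble those with a little resistance. Ten surplus seconds can roughly triple your limits while the standard curve still looks good.

1. Cut the hold to the shortest your cycler reads reliably, trying 15 to 30 seconds. This is the priority.
2. Shorten one probe on each strand to a Tm of 65–67°C, keeping the product's Tm at least 10°C above the probes'.
3. At each setting, run frequency standards and about 25 fully susceptible samples. Fit Ct = a + b × log10(frequency).
4. From the susceptible mean Ct, m, and standard deviation, s, calculate 10^((m − k × s − a)/b), using k = 3 for detection and 10 for quantification. Keep the setting with the lowest limits. Evidence for the timing effect is narrow, so this also checks it for your SNP.
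5. Confirm accuracy on known genomic mixtures, then rerun the fields.

Once the quantification limit is below 0.5%, flag fields where 10^((Ct − a)/b) exceeds your cutoff.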